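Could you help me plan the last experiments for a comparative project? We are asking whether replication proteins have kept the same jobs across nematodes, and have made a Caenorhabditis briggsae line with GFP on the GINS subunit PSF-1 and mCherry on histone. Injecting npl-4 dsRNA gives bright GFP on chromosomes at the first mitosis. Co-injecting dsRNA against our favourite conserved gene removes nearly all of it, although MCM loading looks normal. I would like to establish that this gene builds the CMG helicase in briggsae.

Your result fits two jobs, building CMG or switching it on. In C. elegans, depleting the activator SLD-2 also leaves little mitotic CMG, even though GINS is recruited in S phase. You therefore need to watch initiation itself.

1. Check with an early EdU pulse that briggsae starts replicating on chromosomes still condensed from meiosis. The readout depends on this, and I would not assume it transfers. In elegans, unwinding drives decondensation, so either defect prolongs condensation and makes bound proteins easy to see.
2. Deplete your gene without npl-4 dsRNA. Include untreated embryos, cdc-45 RNAi for failed assembly and, if obtainable, an mcm-10 deletion for delayed activation.
3. Film the female pronucleus, beside the polar body, from the end of meiosis II through decondensation. Timing matters most, because pronuclear migration is already too late.
4. Time decondensation and measure chromosomal PSF-1 relative to nucleoplasm, taking thresholds from the controls.
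5. Read a delay without chromosomal PSF-1 as failed assembly, provided licensing and nuclear PSF-1 are normal. A delay with persistent PSF-1 suggests failed activation, so confirm that CDC-45 is there too.
6. Cross-check an activation call. Early EdU incorporation should drop, although it also drops when assembly fails. A strong block should give no TIM-1 accumulation and few RPA foci, whereas rnr-1 RNAi produces foci. Test whether your protein needs CDC-45 or GINS to bind chromatin, as known activators do. You may have to delay activation to see it bind.
7. If nothing changes, consider weak depletion or redundancy. Tag the endogenous gene with GFP, use GFP RNAi and verify signal loss, with reporters switched to mCherry. Check those tags, since mCherry may impair CDC-45. Repeat without MCM-10, if viable, looking for a longer delay while CMG still accumulates. Follow the AB division too, as segregation may first fail there.

If your protein proves essential for assembly, this experiment cannot reveal an additional role in activation.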